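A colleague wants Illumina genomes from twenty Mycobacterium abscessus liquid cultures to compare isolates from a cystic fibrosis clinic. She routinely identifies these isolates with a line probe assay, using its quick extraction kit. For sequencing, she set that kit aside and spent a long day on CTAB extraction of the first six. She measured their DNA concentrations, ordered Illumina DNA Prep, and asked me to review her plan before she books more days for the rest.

Her plan is reasonable, but the quick kit deserves a trial. If it is GenoLyse, its alkali might seem to rule out tagmentation, which needs double-stranded DNA. Yet with tuberculosis cultures, precipitated and bead-cleaned GenoLyse extracts can sequence about as well as CTAB extracts. That evidence is thin and concerns another species, so she should test her six isolates both ways.

She should lyse heat-inactivated, saline-washed, DNase-treated cells as the kit directs, allowing ten minutes at 95°C. After ten minutes at 21,000 × g, she should combine 190 µL of supernatant with 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol. An hour at −20°C and a ten-minute spin at 4°C give a pellet to wash in 70% ethanol, dry and dissolve in 20 µL of water. An equal volume of AMPure XP beads completes the purification.

Her concentration readings cannot settle the choice, because abundant DNA can still fail library preparation. She should screen with a roughly 600 bp mycobacterial PCR, then compare library concentration, fragment size, mapping and depth.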